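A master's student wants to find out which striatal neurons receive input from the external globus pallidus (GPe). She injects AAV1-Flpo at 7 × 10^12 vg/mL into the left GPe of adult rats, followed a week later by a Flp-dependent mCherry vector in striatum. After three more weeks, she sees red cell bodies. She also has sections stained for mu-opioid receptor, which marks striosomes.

Compare the red cells' distribution with those of GPe terminals and conventionally back-labeled neurons.

**1. Why does this reveal more than projection strength?**

AAV1 travels both ways, but pathway size does not determine which route dominates. Despite the huge striatal projection to GPe, this protocol seems to mark mostly recipients. Location separates the routes because GPe boutons are about five times denser in matrix, while GPe-projecting cells populate both compartments evenly.

**2. What should she measure?**

She should count somata in adjacent, equal-area striosome and matrix regions reached by the reporter, then compute matrix/(matrix + striosome) per animal. Her references are rats given 5% FluoroGold in GPe, surviving at least four days, and separately traced GPe boutons containing VGAT rather than VGluT1 or VGluT2.

**3. What may she conclude?**

A FluoroGold-like value suggests retrograde uptake. Strong matrix enrichment supports transsynaptic spread, provided a constitutive reporter with the same capsid can label striosomes. Laboratories have had mixed outcomes, so she needs her own controls. Proving input to any particular cell takes optogenetic recording.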